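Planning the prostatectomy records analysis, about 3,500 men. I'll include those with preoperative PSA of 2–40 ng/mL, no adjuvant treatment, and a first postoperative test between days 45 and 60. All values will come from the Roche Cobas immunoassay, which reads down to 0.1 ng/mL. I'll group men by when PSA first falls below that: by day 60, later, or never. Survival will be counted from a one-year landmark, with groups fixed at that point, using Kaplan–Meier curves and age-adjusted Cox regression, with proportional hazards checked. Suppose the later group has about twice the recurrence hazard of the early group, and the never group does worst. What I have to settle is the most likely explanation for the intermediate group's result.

Preoperative PSA spans twentyfold, and higher values take longer to clear, so could the groups simply reflect starting level? The half-life is roughly two to three days. Falling from 40 to 0.1 ng/mL takes about nine half-lives, or 18–27 days. By day 45, even the highest starting value should leave only about 0.001 ng/mL. Everyone's original PSA will be well below the limit before the first test, so washout cannot decide group membership.

A detectable value at days 45–60 therefore points to continuing production. Retained benign glands or assay scatter could account for some men, but neither alone would double recurrence. A small amount of remaining cancer would, and PSA hovering near 0.1 can read just above the limit once and just below it later, before eventually rising.

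The most likely explanation is that the later group is enriched for men with low-volume residual cancer. The never group probably carries a larger or more active burden, which fits its worst outcome, while the early group contains the most men whose disease was completely removed.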